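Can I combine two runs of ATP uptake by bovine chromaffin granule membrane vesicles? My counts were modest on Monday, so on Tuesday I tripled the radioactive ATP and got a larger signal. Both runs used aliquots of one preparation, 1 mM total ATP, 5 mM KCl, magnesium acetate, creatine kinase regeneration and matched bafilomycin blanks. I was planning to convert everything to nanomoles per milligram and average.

Yes, your plan is sound. Adding ATP complicates a comparison when it raises the total concentration, because the chloride optimum then climbs and the buffer needs retuning. Your total was 1 mM on both days. Only the labeled fraction changed, so the transporter experienced the same conditions, with chloride already near its expected best value.

Subtract each run's blank, divide by that day's specific activity in counts per nanomole, and divide by the milligrams of protein. Then average values from matching incubation times. You do not need a new chloride titration.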